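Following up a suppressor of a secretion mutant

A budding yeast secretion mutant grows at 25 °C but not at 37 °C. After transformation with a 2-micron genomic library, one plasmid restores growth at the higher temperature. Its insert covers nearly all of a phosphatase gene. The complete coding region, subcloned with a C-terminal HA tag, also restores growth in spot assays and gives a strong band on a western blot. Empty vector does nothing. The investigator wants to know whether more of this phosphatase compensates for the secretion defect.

Library fragments can end inside genes. When the native stop codon is missing, translation continues into the vector and gives the protein a foreign tail. HA is also a foreign tail, so both plasmids could rescue through an altered terminus while the normal phosphatase does nothing. Neither the blot nor the empty vector can reveal this.

Sequence both insert–vector junctions and locate the native start and stop codons. Translate any frame entering the vector to its first stop, recording the residues lost and gained.

Then perform the decisive test. Clone the full-length, untagged gene from wild-type DNA into the same vector, with its own promoter and 3′ UTR. Spot it beside the library plasmid, HA construct and empty vector on the same plates at 37 °C.

Comparable rescue supports dosage suppression. If it fails, rebuild the exact library variant and compare it with a tagged version, keeping promoter and 3′ UTR identical. Rescue by both implicates an altered terminus, whichever tail it carries. Report the exact allele that suppresses.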